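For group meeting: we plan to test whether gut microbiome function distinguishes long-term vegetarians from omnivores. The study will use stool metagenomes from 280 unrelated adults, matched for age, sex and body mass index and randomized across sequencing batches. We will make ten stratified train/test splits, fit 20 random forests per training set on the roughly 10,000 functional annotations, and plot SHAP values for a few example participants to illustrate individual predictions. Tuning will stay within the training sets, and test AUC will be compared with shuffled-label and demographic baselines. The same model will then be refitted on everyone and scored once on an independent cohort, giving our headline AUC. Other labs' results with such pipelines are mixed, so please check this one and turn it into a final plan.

What could give us a high AUC if microbiome function did not really differ between the groups? Sequencing batch could, but samples are randomized across batches. Relatives on both sides of a split could, but our participants are unrelated. Age, sex and body mass index are matched, and the demographic baseline will show what remains of them. With 10,000 annotations and 280 people, chance patterns are plentiful, yet tuning stays inside the training sets and shuffled labels show what chance alone achieves.

Our ten splits share participants, so their agreement could make the estimate look more precise than it is, and twenty forests per split only smooth out the algorithm's randomness. That would matter if the internal AUC were our headline. It comes instead from an independent cohort scored once, where a quirk of our recruitment is unlikely to recur. Differences in population or sample handling might lower that score, but that would be a fair limit on how well the model travels.

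Vegetarians may also differ in fiber intake or other habits in both cohorts, and functional annotations may largely track which species are present. We could not separate those explanations, but our question is whether function distinguishes the groups, and the answer would hold under either. Similarly, correlated annotations can trade SHAP credit between forests, which would be risky if we were nominating pathways. We are only illustrating how a model reached a few predictions. Mixed results elsewhere do not point to any particular defect here.

We can be fairly confident in the design, so we will run it as written. We make the ten splits, tune and fit within training sets, compare test AUC with both baselines and draw the example SHAP plots. Then we refit on all 280, score the independent cohort once and report that AUC, whatever it turns out to be.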